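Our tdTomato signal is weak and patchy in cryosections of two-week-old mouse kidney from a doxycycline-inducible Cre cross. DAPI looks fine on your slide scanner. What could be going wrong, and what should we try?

My first suspect is fixation, because tdTomato is soluble and leaks out of unfixed or underfixed sections while DAPI still looks fine. Halve the kidney, fix it in 4% paraformaldehyde for four to six hours at 4°C, sink it in 30% sucrose and embed in OCT. Cut at 10 µm and avoid methanol, acetone and heat retrieval.

Next comes poor induction, which becomes the likeliest cause if you already fix this way and give doxycycline through the nursing mother. Milk probably delivers a low, uneven dose. With protocol approval, try injecting pups with 25 to 50 mg/kg daily for three days, then wait about five days. To label from birth, try 100 mg/kg intraperitoneally at P0, then keep the dam on 625 mg/kg chow. Compare either with maternal dosing alone, which may suffice in kidney. Starting maternal chow during pregnancy also works if embryonic labeling is acceptable.

The quickest test is to stain spare sections with anti-RFP and a far-red secondary, alongside known positive tissue and a Cre-negative littermate, since tubules autofluoresce strongly. Scattered bright cells among negative neighbors indicate incomplete recombination, because a Rosa26 reporter is essentially on or off. Smeared signal, or bright edges with a dim center, indicates fixation. If the known positive is also dim, check the scanner's focus and filters, aiming for about 554 nm excitation and 581 nm emission.

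Should good fixation and direct dosing both fail, check that your driver is active in those kidney cells at that age, as some transgenes are mosaic.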